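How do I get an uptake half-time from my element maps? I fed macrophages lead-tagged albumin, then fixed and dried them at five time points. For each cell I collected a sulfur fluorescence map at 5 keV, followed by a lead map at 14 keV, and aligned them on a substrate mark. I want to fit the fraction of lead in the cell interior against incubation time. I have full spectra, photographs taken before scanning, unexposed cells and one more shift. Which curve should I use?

**Best answer:** Recalculate those fractions before choosing a curve. A 5 keV scan can shrink a cell despite fixation and drying. Your lead maps came afterwards, so label on a retracted edge could count as interior and distort the half-time. The substrate mark only corrects drift.

Extract zinc from the 14 keV spectra and compare its boundary with sulfur. Where they disagree by more than roughly a beam width, redraw the mask from zinc, which was recorded together with lead. Your photographs predate any contraction, so they cannot replace that mask.

Next shift, finish every 14 keV map before any 5 keV exposure. Keep the outline scans brief, or omit them if zinc suffices. Shrinkage is not reported everywhere, so compare photographs from before and after. Lead M emission also overlaps sulfur, which makes phosphorus the safer low-energy outline when maps disagree.

If uptake looks first-order, fit f(t) = f₀ + A(1 − exp(−kt)), giving a half-time of ln(2)/k. The baseline f₀ allows for surface label projected over the interior.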